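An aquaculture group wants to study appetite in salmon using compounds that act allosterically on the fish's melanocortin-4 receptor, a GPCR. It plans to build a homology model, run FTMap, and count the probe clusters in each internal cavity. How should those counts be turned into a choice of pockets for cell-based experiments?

A quick verdict of "under 16, so undruggable" could discard a real site. Each count tallies overlapping probe clusters, and the threshold was calibrated on soluble proteins. A sizeable minority of genuine GPCR allosteric pockets miss it, yet known interior sites usually rank highly within their structure. It follows that rank should guide selection, though its support comes mainly from modulator-bound crystals, not fish models.

Take the top three from both FTMap and FTSite. Tentatively add pockets that get there when all hot spots under 5 Å apart are summed. Exclude hormone and lipid sites, then test every remaining pocket in cells.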